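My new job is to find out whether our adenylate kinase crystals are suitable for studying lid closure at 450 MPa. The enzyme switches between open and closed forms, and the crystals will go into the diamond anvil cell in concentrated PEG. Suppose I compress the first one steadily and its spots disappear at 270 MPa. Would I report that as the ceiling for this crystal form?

I couldn't, from one ramp. Trigonal Ras crystals in concentrated PEG lose diffraction under continuous compression, yet diffract well at higher pressures after a night well below the failure point. My kinase may or may not share that behavior.

I'll repeat the normal ramp first. If it fails near 270 MPa again, I'll hold a fresh crystal overnight at 180 MPa, taking two-thirds as a starting guess, and then climb to 450 MPa. If the diffraction is usable, I'll keep the hold. Otherwise I'll try a much slower ramp or another medium.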